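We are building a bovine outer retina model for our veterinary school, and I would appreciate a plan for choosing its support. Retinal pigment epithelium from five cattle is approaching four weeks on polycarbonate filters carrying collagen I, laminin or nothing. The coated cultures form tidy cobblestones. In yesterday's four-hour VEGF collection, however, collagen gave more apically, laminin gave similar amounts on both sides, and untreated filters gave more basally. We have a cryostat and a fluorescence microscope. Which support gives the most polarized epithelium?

Yesterday's samples cannot settle that. Over a few hours, cells with correctly organized membranes can produce just those patterns on coated filters. Retention of VEGF in the coating and slow clearance from the apical side are possible reasons, though neither is established. Base your decision on the distribution of the basolateral marker bestrophin-1.

Start at about 28 days, with every group in the same serum concentration, because stable resistance does not mean that morphology has settled. Record resistance as a number for each filter without imposing a cutoff.

On the first day, fix the filters in 4% paraformaldehyde for 30 minutes. Keep a segment for ZO-1 and actin labeling. Give the remainder 30 minutes in 10% sucrose, 30 minutes in 20%, and a night in 30% at 4 °C.

The next day, embed, freeze and cut cross-sections 10 µm thick. Label bestrophin-1 and nuclei, using an antibody you have checked on bovine tissue. Image at around 63× with constant, unsaturated settings.

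The measurement deserves the most care. Outline the apical and basolateral signals separately, and divide each region's summed fluorescence by its own area so that a larger region does not win through size. Then divide the basolateral figure by the apical figure. A result greater than one shows the proper orientation.

Average within each animal, then rank supports by their means across the five cattle. Differences no larger than the variation among animals are ties, which you should break using resistance, epithelial morphology and how often cultures succeed. Your selected support should also yield continuous ZO-1 borders, a belt of actin and few mesenchymal cells.

If you repeat the VEGF assay, allow about 24 hours and multiply concentrations by compartment volumes. Coating effects may persist, so treat it as corroboration. Experience here is mainly porcine, and even there laminin's advantage is uncertain, so let your bovine sections determine the order.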